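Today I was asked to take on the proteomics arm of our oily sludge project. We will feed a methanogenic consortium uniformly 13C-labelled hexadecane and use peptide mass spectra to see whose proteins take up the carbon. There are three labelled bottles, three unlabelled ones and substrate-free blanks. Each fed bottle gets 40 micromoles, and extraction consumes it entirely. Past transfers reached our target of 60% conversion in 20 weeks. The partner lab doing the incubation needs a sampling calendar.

The readout is peptides, but I still depend on cells having grown on the label. Methanogenic cultures can take a month or two longer on fully labelled hexadecane, which I would never predict from a kinetic isotope effect of a few percent. If everything stops at week 20, I may get barely labelled proteins, and a reference from a community much further along.

First, I need enough time. My unlabelled T is 20 weeks, so I'll ask for incubator space through week 40.

Second, I need a measure of progress. At 12.25 moles of methane per mole of hexadecane, each bottle can yield 490 micromoles. Conversion is methane minus blank methane, divided by 490, so my target is 294 micromoles above the blank. If the partners can follow the headspace, they should stop each treatment whenever it gets there.

Third, if they insist on fixed dates, I'll give up same-day triplicates. Unlabelled bottles come down at 0.9T, T and 1.15T, which means weeks 18, 20 and 23. Labelled bottles come down at 1.05T, 1.4T and 1.7T, which means weeks 21, 28 and 34. This choice matters most, because no analysis can recover label that was never incorporated. Week 21 protects me if the culture keeps its usual pace.

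Fourth, I'll have methane or remaining hexadecane measured in every bottle before extraction, and compare those closest in conversion, even if they are months apart.

Fifth, I'll accept a candidate only if its peptides show 13C enrichment against that reference. If a bottle has plateaued, some label may have arrived through cross-feeding.

The evidence for this lag is sparse, its cause is unknown, and it doesn't apply to every substrate. My multipliers are therefore provisional. Should our own two methane curves turn out to overlap, a single date will do next time.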